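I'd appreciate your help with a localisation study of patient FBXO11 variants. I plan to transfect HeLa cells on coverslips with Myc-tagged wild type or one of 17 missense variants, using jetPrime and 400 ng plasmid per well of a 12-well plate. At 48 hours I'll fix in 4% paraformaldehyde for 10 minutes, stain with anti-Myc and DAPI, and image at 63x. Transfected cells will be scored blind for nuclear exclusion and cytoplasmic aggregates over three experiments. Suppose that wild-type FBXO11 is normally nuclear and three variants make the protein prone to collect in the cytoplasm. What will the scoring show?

The main thing to weigh is whether expression from a plasmid could make FBXO11 clump regardless of its sequence. Transient transfection gives a wide range of levels, and in the brightest cells an F-box protein could outstrip its partner SKP1 or the cell's folding capacity. You may well see some cytoplasmic signal or puncta in those cells with any construct.

To spoil your comparison, though, that effect would have to drive wild type into the cytoplasm in so many cells that the three variants no longer stood out. That is unlikely here. Your 400 ng is a moderate dose for a 12-well plate, the Myc tag is small and has little tendency to self-associate, and nuclear import has ample capacity. Wild type also goes through the same transfection, so you measure the background from overexpression directly. Excess protein alone would not explain why three variants leave the nucleus while wild type stays in it, unless they accumulated to much higher levels, which you can check by comparing cells of similar total Myc intensity in the images you already have. Overexpression may enlarge the aggregates of a susceptible variant, but the susceptibility still belongs to the variant.

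You should see predominantly nuclear staining for wild type, overlapping DAPI, with only occasional cells scored as abnormal. The three variants should give a clearly higher fraction of cells with cytoplasmic accumulation, appearing as aggregates, reduced or absent nuclear staining, or both, and varying in severity from cell to cell. The other 14 should look broadly like wild type on these two measures, although they could still be functionally impaired. Go ahead as planned, and report the three as mislocalising relative to wild type in HeLa cells, bearing in mind that the percentages apply to this expression system.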